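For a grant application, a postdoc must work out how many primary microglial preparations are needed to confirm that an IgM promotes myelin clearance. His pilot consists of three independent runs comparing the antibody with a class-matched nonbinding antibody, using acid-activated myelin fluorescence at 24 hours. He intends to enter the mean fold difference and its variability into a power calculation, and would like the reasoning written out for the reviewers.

The pilot's only reference is another IgM, which may itself reduce uptake. Its fold difference could therefore overstate the effect he needs to detect.

Let vehicle wells give a background-subtracted signal V. If the test antibody scales uptake by s and the control by k, their signals are T = sV and C = kV. Hence:

ln(T/C) = ln s − ln k, whereas ln(T/V) = ln s.

Promoting clearance means s > 1, but the pilot measures only s/k. Hypothetically, s = 1 and k = 2/3 would yield a 1.5-fold difference with no stimulation to confirm. Only vehicle wells separate the two factors, so he should proceed as follows.

1. Run at least three new preparations with T, C and V on every plate. Equalize buffers, remove preservatives, match antibody doses and supply complement through 0.5% non-heat-inactivated serum.
2. Record fluorescence every two hours for a day and use the curve areas.
3. Calculate T/V, C/V and T/C per preparation, and report each with an interval based on its logs.
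4. Define success as a T/V interval above 1, with T/C also above 1 for specificity. T/C alone cannot establish an increase.
5. Take d as a cautious estimate of mean ln(T/V), and σ as its standard deviation across preparations. For 80% power at two-sided 5% significance, n ≈ 7.85σ²/d², provided d is positive. Refine this with the t distribution for small n. Halving d roughly quadruples n, so an inflated effect is costly.
6. Repeat the calculation for ln(T/C) and budget at least the larger n.
7. Allow for CNPase lysates with both controls, Fc blockade, unrelated membrane cargo and, if k departs from 1, another nonbinding IgM.

He cannot borrow k from elsewhere. Suppression is known from just one laboratory's work with one control, so he must measure it for his own cells, readout and duration.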